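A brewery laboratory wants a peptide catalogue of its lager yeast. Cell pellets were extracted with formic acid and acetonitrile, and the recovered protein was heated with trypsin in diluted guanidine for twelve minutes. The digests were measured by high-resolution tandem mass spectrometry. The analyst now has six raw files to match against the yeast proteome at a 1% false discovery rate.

Twelve minutes gives trypsin little time. If each site is cut independently with probability p, roughly (1 − p)³ of peptides retain at least three sites. For p = 0.2, that is half, all invisible to a search allowing two.

Retained sites add length, so the evidence survives in precursor masses. Plot M = z × (m/z − 1.0073) for everything fragmented. If masses often exceed 3,000 Da, allow five missed cleavages, about 6,000 Da, and corresponding lengths and charges. Identifications may double or better, but verify this for yeast by raising the limit stepwise from two at fixed FDR, stopping where gains flatten.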